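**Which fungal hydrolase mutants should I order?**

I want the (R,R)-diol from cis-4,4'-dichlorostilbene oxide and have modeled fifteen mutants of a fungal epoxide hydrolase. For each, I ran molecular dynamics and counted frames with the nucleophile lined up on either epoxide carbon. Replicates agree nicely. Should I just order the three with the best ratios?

**Best answer**

Those counts come from reactants that never start bonding. Your aryl rings' decisive clashes and orbital alignment apparently emerge closer in, at the transition state, so even converged ratios may do no better than chance.

Keep all fifteen. For each, optimize both competing transition states by density functional theory in a 300–350-atom active-site cluster. Rank by ΔΔE = E(unwanted) − E(wanted), with enantiomeric excess ≈ tanh(ΔΔE/2RT). Validation is thin, so first reproduce the parent and known mutants of both preferences, and trust direction over magnitude.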